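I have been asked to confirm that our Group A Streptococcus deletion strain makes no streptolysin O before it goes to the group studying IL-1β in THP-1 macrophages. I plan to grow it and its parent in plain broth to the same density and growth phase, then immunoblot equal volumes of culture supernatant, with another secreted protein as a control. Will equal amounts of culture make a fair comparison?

Equal input would worry me in an infection. THP-1 macrophages ingest at least one streptolysin O mutant more readily than its parent, and serum opsonization raises that uptake while shrinking the mutant's IL-1β deficit. There I would measure load and release with and without serum, and credit uptake only after a verified block in both strains or load matching.

My samples, however, come straight from broth, with no serum to coat the bacteria and no cells to ingest them. I will load equal volumes and look for loss of the band.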